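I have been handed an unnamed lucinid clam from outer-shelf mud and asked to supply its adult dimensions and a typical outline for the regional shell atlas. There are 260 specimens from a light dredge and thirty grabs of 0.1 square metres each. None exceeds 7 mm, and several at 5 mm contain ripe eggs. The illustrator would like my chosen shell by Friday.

Before choosing, I need to know whether this gear could have caught a bigger one. Both devices work the upper sediment, so deeper animals would be missed at every station. The eggs settle nothing, because clams can grow and change outline after maturing. Even within the grabbed layer, finding no large clams in 3 square metres only puts their 95% upper density limit at about 3/area, or one per square metre, and patchiness weakens that.

My most useful move is to find regional hauls that dug deeply and landed plenty of mud, and to inspect their large lucinids under whatever name. I will match candidates by larval shell or DNA, list sizes by gear and penetration, and plot height/length against length to see whether the outline has stopped changing.

This concern comes from a few observations on thyasirids and may not hold for my clam. If deep hauls also stop at 7 mm, I will trust that figure more. Without them, my caption will read: "To 7 mm in available samples, ripe at 5 mm. Full-grown size and outline are unconfirmed."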